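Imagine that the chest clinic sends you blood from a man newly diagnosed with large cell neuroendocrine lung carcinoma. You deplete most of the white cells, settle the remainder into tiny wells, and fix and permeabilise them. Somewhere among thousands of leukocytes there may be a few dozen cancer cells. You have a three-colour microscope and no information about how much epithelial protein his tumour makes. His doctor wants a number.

Put the dye on a secondary antibody. Several secondaries pile onto each primary, and that extra light is what a cytokeratin-poor cell needs. You might prefer to mix ready-labelled antibodies against nearly every isoform, but if the protein is scarce, nine cells out of ten can stay dark.

So give unlabelled CK3-6H5, AE1 and AE3 half an hour, starting at 5 µg/mL. Wash three times. Allow twenty minutes for Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, DAPI at 0.5 µg/mL and CD45-PE at about 1:11, then wash three times again. Stain at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block.

Which CD45? Take 5B1, an IgG2a, because your secondary will light up any mouse IgG1 it meets.

Now count green, nucleated cells without CD45. Your thresholds should come from a dim line, plain donor blood and a no-primary control. Tell the doctor that this probably remains an undercount. The supporting evidence comes from a few cultured lines, so check your own recovery by spiking known numbers.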